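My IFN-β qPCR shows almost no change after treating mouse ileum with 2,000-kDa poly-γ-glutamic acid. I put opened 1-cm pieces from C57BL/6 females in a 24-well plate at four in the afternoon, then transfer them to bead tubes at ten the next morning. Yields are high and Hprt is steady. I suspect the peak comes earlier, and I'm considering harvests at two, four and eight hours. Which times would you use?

Repeat the 18-hour culture first, and extract RNA from the material left in the medium. By morning, villi have come away from the explant, and IFN-β induction can be confined to them. Your bead tubes receive the residual wall, which supplies abundant RNA and Hprt whether or not it responded.

When dissecting, separate pieces with Peyer's patches from those without, and set up treated and untreated partners of both kinds from each animal. The patch-bearing pieces may yield the most responsive villi.

Next morning, work on ice. Rinse each explant gently with cold PBS, rinse its well, and add both washes to the collected medium, using wide-bore tips. Centrifuge at roughly 500 × g for five minutes at 4 °C and lyse the sediment straight away. Keep it out of the explant's tube, where wall RNA would swamp it. Normalize each sample to Hprt and calculate 2^−ΔΔCq against its matching control, counting mice as replicates.

This advice rests on limited evidence, and the spin may need adjusting, so look for villi in a trial sediment. If both fractions remain unchanged, run your time course and verify the polymer's activity.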